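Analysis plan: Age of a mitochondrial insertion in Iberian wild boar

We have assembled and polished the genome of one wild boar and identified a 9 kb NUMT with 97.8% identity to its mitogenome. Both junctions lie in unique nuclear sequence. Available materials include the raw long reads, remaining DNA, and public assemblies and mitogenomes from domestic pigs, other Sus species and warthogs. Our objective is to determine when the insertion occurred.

We will assign a date only after the NUMT's identity has been corroborated by independent sequence from the same locus. Sound junctions do not vouch for the interior, which assembly software may fill with bases from mitochondrial reads. Inflation from around 90% to 98% would cut a distance-based age about fivefold and would also bias the ancestral-site estimate below. Most loci appear reliable and the mechanism is unconfirmed, so we will presume neither outcome.

Locus recovery. We will search each assembly with both flanks. Only an uninterrupted join between them will count as absence.

Identity comparison. All recovered copies will be aligned to one twice-concatenated pig mitogenome. Near-equal identities will permit dating. A copy exceeding the others by several points will be held back, particularly if other European boar or pigs give the lower value.

Resolution. Disputed or unreplicated sequence will be reconstructed from flank-anchored raw long reads or amplicons. Should this fail, we will state that identity is unverified and that the insertion could be far older than it implies.

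Age limits. Sharing between species will indicate an origin before their divergence, and clean empty sites will suggest a later one. Multiple genomes will guard against introgression and misassembly.

Estimation. We will exclude the control region and retain alignments longer than 150 bp. If the insertion exceeds 80% identity and is younger than about 10 million years, we will use (1 − f) × T. T is the age of the clade's reconstructed ancestral mitogenome, and f is the fraction of ancestral-versus-modern differences at which the NUMT matches the modern base. Otherwise, we will use K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Vmt will be the mean across species pairs of this segment's distance divided by twice their divergence time.

Reporting. Because point estimates often miss their limits, we will give a range, checked against those limits and a mitochondrial tree. A nearly identical copy shared with warthogs will trigger another sequence check.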